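Can forgetting improve your score on a memory test? It can if I show you a near twin of an earlier picture and award a point for calling it "new". Perhaps you spotted the difference, or perhaps the first picture never came to mind. You get the point either way. Whenever something incidental can earn points, the group with more of it looks better at whatever we claim to measure.

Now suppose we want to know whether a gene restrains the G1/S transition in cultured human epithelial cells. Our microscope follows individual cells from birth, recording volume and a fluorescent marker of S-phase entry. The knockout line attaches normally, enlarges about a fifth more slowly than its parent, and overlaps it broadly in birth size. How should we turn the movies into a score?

Notice that our groups differ in something besides the property of interest. Any score that absorbs that difference will pass it off as an answer. If we choose volume gained during G1, a low value can come from leaving early, our equivalent of spotting the change, or from growing slowly, our equivalent of forgetting. We could announce an inhibitor that doesn't exist, or overlook a delay.

Would time be any cleaner? You can't deduce that. In budding yeast it happens to be so: for daughters matched in birth size and doubling in 86–124 minutes, G1 duration scarcely depends on growth rate, while volume gain does. Human cells might instead wait until they are big enough.

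So first slow the parental line to the knockout's rate, perhaps by limiting nutrients, and plot G1 duration against birth size at both speeds. If the curves separate, you need a control matched for growth rate. If they coincide, do as you would in yeast: follow at least 100 cells per line, bin them by birth size, and score the difference in median G1 minutes.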